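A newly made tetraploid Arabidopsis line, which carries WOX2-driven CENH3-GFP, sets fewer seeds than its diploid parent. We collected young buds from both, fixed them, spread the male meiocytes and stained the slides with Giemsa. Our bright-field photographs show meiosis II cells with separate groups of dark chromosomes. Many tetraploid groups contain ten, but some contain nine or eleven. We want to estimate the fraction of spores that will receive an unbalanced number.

Count the stained chromosomes directly, and treat clear departures from ten as unequal segregation. The justification follows from how the images arise.

In live green fluorescence images, meiocytes, tetrads and young microspores typically show an autofluorescent dot that resembles a centromere. It disappears at the mid-uninucleate stage, and WOX2-driven labeling begins afterwards, which is why GFP counts require late uninucleate spores. Your photographs record light absorbed by Giemsa. Neither autofluorescence nor reporter timing contributes to that contrast, so no correction is needed.

1. Start from the expected total. A tetraploid with twenty chromosomes distributes them between two metaphase II groups. Balanced segregation gives ten and ten, whereas one misplaced chromosome gives eleven and nine.

2. Select intact metaphase II cells in which both groups are readable, and count each group. Record any chromosomes stranded between them.

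3. Check that each cell totals twenty. Segregation conserves chromosomes, so a smaller total suggests overlap or loss during spreading. Set such cells aside and report how many there were. A consistently different total suggests that the plant itself is aneuploid.

4. Convert groups into spores. Each group normally supplies two spores with its own chromosome number. If U groups differ from ten among N cells, the predicted unbalanced fraction is 2U divided by 4N, or U/(2N).

5. Calculate this separately for several plants. The two groups within a cell are not independent, so use the variation among plants to express uncertainty.

6. Inspect later meiosis II figures for laggards and tetrads for micronuclei, since the formula assumes a normal second division.

Counting results are not uniform across labs, so check your preparations by scoring the diploid slides blind. They should give five and five. If they do, report the tetraploid estimate as calculated.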